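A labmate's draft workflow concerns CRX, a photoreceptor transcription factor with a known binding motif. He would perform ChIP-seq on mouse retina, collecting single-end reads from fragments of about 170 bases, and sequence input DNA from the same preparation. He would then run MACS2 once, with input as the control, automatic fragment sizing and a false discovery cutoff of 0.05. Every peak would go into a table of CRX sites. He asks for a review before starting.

ChIP-seq reads come from a mixture of antibody-enriched fragments and background DNA. MACS2 calls a peak where reads exceed the expected background, which it estimates from the unenriched input when one is supplied and otherwise from the ChIP itself. Changing that estimate can create peaks as well as remove them.

In one human liver dataset for the factor FXR, input produces about eight times more peaks than no control at his cutoff. Whether retina shares this behavior is an open question. If it does, most of his table would depend on the control, and his single run would give no sign of it. I recommend these changes.

1. He should set `--nomodel --extsize 170`. In mouse liver FXR data with a nonspecific IgG control, a far too short automatic estimate inflates the count about sixfold. Fixing the length changes little when the estimate is close.
2. Most importantly, he should call at `-q 0.05` both with and without `-c input.bam`. All other settings, including genome size, must match, and blacklisted artifact regions should be removed from both outputs.
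3. He should compare positions to find the peaks that input adds, since removals can mask them in the totals. If there are few, he can keep the input and finish.
4. If there are many, he should check input depth and compare the fraction carrying the CRX motif with the fraction in random regions matched for length and GC content. Height cannot decide this, because noise peaks are also chosen for high counts.
5. He should view the peaks that input removes. A matching heap of input reads marks an artifact.

Clear motif enrichment among the additions means keeping the input. If they are mainly flat and motif-poor, his first attempt should be a better control or the no-control list with those artifacts excluded. He should use the new list if it holds on to established targets, such as rhodopsin, and comes out better on the same inspection.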